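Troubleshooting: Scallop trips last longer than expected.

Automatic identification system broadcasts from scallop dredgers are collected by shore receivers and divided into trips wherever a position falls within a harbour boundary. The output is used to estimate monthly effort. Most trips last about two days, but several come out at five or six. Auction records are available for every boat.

Most people first flag long trips or reception gaps, but that leaves them unresolved. A harbour stay with no received broadcasts joins two trips. For each gap, compute spare time = gap − (distance to harbour before + distance after)/transit speed. Split where an inbound boat reappears outbound with time to have stopped, tuning limits for each harbour on known trips. Corroborate the stop with auction records. Set arrival and departure using travel time between the neighbouring fixes and the quay, because the gap's midpoint can count berth time as effort.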